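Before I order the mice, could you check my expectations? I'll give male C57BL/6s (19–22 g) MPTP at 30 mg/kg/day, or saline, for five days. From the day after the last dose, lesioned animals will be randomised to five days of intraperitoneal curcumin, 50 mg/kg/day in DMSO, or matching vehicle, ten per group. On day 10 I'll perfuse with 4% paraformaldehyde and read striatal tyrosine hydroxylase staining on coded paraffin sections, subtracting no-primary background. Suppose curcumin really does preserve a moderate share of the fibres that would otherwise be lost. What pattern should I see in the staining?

Curcumin is yellow, fluorescent and sticky, so I first wondered whether it could add signal of its own. Very little reaches the brain, however, and perfusion followed by the alcohols and xylene of paraffin processing should remove nearly all of it. Your no-primary sections would capture any residue, along with endogenous peroxidase or secondary antibody binding to mouse IgG. Paraformaldehyde and hot wax can mask epitopes, but should do so equally across groups processed together.

DMSO is also active, since it scavenges radicals and irritates the peritoneum. It would have to rescue most of the vulnerable fibres to hide curcumin's benefit, which is unlikely at a small, tolerated volume, and both lesioned groups receive it. Starting a day after the last MPTP dose also leaves little opportunity for either compound to alter toxin conversion or uptake.

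Finally, tyrosine hydroxylase can fall and recover within surviving fibres. That affects how precisely staining translates into fibre numbers, but substantial regrowth takes weeks, so a clear deficit should remain on day 10.

You should see dense, even striatal staining in saline mice, marked pallor with MPTP plus vehicle, and intermediate staining with curcumin. Loss should be greatest dorsolaterally, with relative sparing of the accumbens. As a rough illustration, if saline is 100% and vehicle 40–50%, curcumin might reach 55–70%, with some overlap between animals. The gain is limited to fibres still salvageable when dosing starts, but your expectation is sound.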